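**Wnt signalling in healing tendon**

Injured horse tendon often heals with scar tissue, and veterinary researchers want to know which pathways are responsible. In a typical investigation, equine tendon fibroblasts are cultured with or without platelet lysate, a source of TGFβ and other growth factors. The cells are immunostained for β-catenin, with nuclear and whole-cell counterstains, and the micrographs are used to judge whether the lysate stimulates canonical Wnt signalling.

A nucleus can brighten merely because its whole cell contains more β-catenin, which TGFβ can bring about without Wnt-dependent transcription. Activation is therefore better judged by the nuclear:cytoplasmic ratio. In each cell, subtract the corresponding secondary-only background from each compartment's mean intensity, then divide nuclear by cytoplasmic. A proportional increase cancels out. Brighter nuclei support activation when this ratio also exceeds that of matched untreated cultures.

Reports vary among laboratories, and the pattern may not extend to tendon. Validate the ratio with a known activator, and confirm the interpretation by measuring AXIN2.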